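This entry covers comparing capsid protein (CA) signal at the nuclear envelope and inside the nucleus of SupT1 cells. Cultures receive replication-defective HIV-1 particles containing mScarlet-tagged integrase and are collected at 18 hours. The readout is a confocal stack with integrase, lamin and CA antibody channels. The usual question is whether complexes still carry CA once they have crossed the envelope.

1. At 16 hours, add 15 µM PF74 or DMSO for 2 hours at 37°C. PF74 displaces CPSF6, which otherwise conceals nuclear CA and mimics uncoating.
2. Attach cells to coated glass in the drug to prevent rebinding. Fix for 15 minutes in 4% formaldehyde and wash.
3. Apply ice-cold methanol for 10 minutes, wash in PBS, block and stain. SupT1 and primary CD4+ T cells need both treatments, although either serves in HeLa-derived cells.
4. Validate each cell type with neither, each and both. Check marker survival, CPSF6 removal and unchanged extranuclear CA.
5. Count nuclear spots against DMSO, because labs disagree on whether PF74 removes them.
6. Segment integrase in three dimensions to retain CA-negative spots. Divide mean CA by the glass-bound virion average from identically stained DMSO samples. Expect roughly 0.5 at the envelope, while clustered nuclear capsids can exceed 1.
7. Use the shortest effective pulse, and measure location, integrity and DNA exposure without PF74. It can open capsids and dislodge complexes from speckles.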